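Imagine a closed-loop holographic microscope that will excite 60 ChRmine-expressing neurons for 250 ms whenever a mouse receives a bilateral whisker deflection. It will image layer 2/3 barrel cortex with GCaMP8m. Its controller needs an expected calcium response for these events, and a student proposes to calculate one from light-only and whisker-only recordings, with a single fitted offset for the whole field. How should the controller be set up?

**1. What could a single offset miss?**

It could miss differences between cell classes. With GCaMP6s, soma-targeted C1V1 and 30 targets in this cortex, contralateral-preferring targets sum linearly on average, while untuned and ipsilateral-preferring targets undershoot by around 0.1 ΔF/F. Untargeted whisker-responsive cells shed about a fifth of their sensory response. Inhibition recruited by touch is a likely, though unproven, reason for the targets' undershoot.

**2. How can the student tell whether this carries over?**

The opsin, indicator, timing and ensemble size all differ, so she needs a few calibration sessions at her intended power and a lower one. She should randomly mix light (P), bilateral deflection (S), both (C) and blanks at roughly 15% each. The remaining trials are unilateral, for sorting activated targets by a rank-sum test at p < 0.05. She then calculates D = P + S − C from each class's means at each power.

**3. What should she program if D is about zero in well-driven targets and positive in the others?**

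She should initialise the controller with her measured reduction for neighbours, P + S − D for untuned and ipsilateral-preferring targets, and plain P + S for well-driven contralateral-preferring targets.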